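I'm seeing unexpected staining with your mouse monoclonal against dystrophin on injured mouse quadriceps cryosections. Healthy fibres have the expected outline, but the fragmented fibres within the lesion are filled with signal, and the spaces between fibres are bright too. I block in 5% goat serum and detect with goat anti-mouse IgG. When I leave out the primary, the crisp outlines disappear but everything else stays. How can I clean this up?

Your secondary is detecting the mouse's own IgG, which sits between fibres and floods necrotic ones. The no-primary control shows this, and goat serum won't block it.

After the serum, apply unconjugated goat anti-mouse IgG Fab fragments at about 100 µg/ml for an hour at room temperature, then wash before adding the primary. A mouse-on-mouse kit also works. Repeat the no-primary control on injured tissue to check.

If signal persists, try a secondary specific to the primary's IgG subclass. The surest fallback is a directly labelled primary or a rabbit anti-dystrophin with a cross-adsorbed secondary.

Necrotic fibres often lose dystrophin, so expect some missing outlines once the background clears. A laminin co-stain will locate them.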